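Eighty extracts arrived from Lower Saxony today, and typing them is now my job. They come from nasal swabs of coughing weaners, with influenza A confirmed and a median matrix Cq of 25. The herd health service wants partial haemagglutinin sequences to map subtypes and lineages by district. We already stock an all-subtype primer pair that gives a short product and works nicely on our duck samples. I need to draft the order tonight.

Plenty of RNA and a short product sound reassuring, but neither makes duck-tested primers fit pig viruses. I could end up with only a small minority typed. I'll therefore order a pair apiece for H3 and the pandemic, human-like and avian-like H1 lineages, designed from separate, recent European alignments. Each will bracket the cleavage site, give 180–230 bases and match tightly at the 3′ ends with little degeneracy. All go into one RT-PCR, each primer at 0.2 µM. I'll pencil in three-quarters succeeding, an uncertain figure until I've tried each lineage.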